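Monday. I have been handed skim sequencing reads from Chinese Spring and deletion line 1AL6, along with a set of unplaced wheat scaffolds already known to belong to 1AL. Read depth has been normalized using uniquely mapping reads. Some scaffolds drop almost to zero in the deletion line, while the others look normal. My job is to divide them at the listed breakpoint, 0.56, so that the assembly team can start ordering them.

First I need reads from 1AL3 (0.61) and 1AL1 (0.17), because those should set my boundaries. Line 1AL6 retains some distal markers, and reads come from surviving DNA wherever it resides, so normal depth cannot prove a scaffold proximal.

I will call coverage in both new lines centromere–0.17, in 1AL3 only 0.17–0.61, and in neither 0.61–1.00. Evidence on 1AL6 is slight, so I will check across all three lines that losses accumulate as the arm shortens, using several known distal loci. For now, covered scaffolds stay unresolved and the dropouts are probably distal.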